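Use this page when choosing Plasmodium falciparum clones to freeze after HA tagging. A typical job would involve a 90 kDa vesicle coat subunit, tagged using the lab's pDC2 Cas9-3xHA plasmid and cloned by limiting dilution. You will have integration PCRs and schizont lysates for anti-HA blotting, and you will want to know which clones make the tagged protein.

1. Confirm the Cas9 tag on the plasmid map. Cas9-3xHA can stay expressed beyond selection, giving bands near 168 and 95 kDa, and the latter can be mistaken for the subunit. Whether cloning ends this is not established, so clones get the full controls.

2. Load the parent and a line expressing the same Cas9 as its only HA-tagged protein beside the clones. This is the essential step, because Cas9 bands look specific against the parent alone.

3. Image the membrane from top to bottom and confirm the 168 kDa band in the Cas9 line. That shows the control is actually expressing the construct.

4. Look for a band near 90 kDa that neither control contains. A band shared with either cannot be credited to the subunit.

5. If you cannot tell 90 from 95 kDa, try longer electrophoresis first. Should that fail, use a subunit-specific antibody or another tag, since a merged band cannot be assigned.

6. Freeze the clones that have both correct integration and a target band absent from the two controls.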